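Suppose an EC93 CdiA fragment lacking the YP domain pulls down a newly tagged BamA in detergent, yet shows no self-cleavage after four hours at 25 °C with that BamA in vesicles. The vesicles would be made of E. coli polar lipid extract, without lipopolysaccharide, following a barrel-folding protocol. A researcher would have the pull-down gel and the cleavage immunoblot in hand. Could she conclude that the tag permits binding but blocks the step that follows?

She could not, as becomes clear from tracing how a product band arises.

Receptor-dependent product requires competent CdiA, competent BamA, and reaction conditions that support cleavage. A missing band means that at least one requirement is unmet. To blame the tagged BamA, she must establish the other two.

The pull-down establishes only binding. The protocol establishes only that its lipid suits barrel folding. In polar extract, cleavage can be undetectable with fully functional proteins, for reasons that remain unknown. A harmless tag and a blocking tag can therefore give the same blot.

To separate them, she needs a lipid in which a harmless tag predicts a strong band. DMPC (14:0 phosphatidylcholine) meets that need.

1. Set up tagged BamA, her standard BamA and a buffer blank. Each tube receives 40 µl of sonicated 20 mg/ml DMPC and 200 µl of Tris-buffered saline (pH 8.0) with 0.03% dodecyl maltoside, containing 10 µM refolded BamA where appropriate.
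2. Bring in 8 ml of the saline, allow 30 minutes on ice, and ultracentrifuge for two hours. Resuspend each pellet in 200 µl and sonicate until it turns translucent.
3. Dilute the fragment from urea to 1 µM with about 2.5 µM BamA or matched blank vesicles. Incubate for four hours at a constant 25 °C, just above DMPC's melting point.
4. Determine the fractions cleaved by immunoblot, calling them T for tagged, S for standard and E for empty. W1519A should match E, and a cleavage-site mutant should stay whole.

S should exceed 70%, with E around 10%. That establishes the other two requirements, so the activity retained with the tag is (T − E) / (S − E).

If this ratio is near one, she should keep using the tag. If it is near zero, she should blame the cleavage step only after confirming normal recovery, folding and orientation of the tagged BamA.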